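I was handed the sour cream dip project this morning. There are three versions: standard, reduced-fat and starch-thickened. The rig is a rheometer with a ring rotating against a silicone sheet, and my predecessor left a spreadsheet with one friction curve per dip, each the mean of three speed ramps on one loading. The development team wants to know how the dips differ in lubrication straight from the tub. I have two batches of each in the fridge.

These dips are emulsions, so I cannot assume that a second ramp sees the same material as the first. Sliding may fuse droplets into a persistent fat film, lowering and narrowing the low-speed friction peak. If one dip breaks more readily, the spreadsheet flatters its lubrication. Agreement between late ramps would not reassure me.

Above all, I need first ramps on untouched material. My plan follows from that.

1. I will load a new aliquot for every replicate, standardise handling and rest time, and record three ascending ramps without any running-in on the dip.

2. I will average the friction coefficient μ at each speed, keeping ramp numbers apart, and give standard deviations across batches. The ramp-one mean will represent each dip, with the other two plotted alongside.

3. Before smoothing or trimming, I will search each first ramp for a local trough. One near 0.3–0.5 mm/s may signal coalescence, although my ring could shift it. Anything beyond it may already describe altered material.

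4. The bias has no established size, so I will calculate (μ₁ − μ₃)/μ₁ from each aliquot's first and third peaks. A small fall, steady peak width and no trough would suggest shear stability.

5. I will compare first ramps at the boundary peak and at 10 and 100 mm/s, chosen now. Gaps may be smaller within the proposed eating range of 2–200 mm/s, so a low-speed difference could go unnoticed in the mouth. I will also see whether the ranking survives later ramps.

6. I will repeat the sequence with a stable Newtonian oil on new silicone. Similar drift would mean conditioning and cleaning the sheets before loading.

Coalescence is an inference from curve shapes, mostly in model spreads, so I want micrographs before and after sliding. If controls show that only the surfaces change, later ramps are usable. I will not promise better mouthfeel predictions, since that is unproven.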